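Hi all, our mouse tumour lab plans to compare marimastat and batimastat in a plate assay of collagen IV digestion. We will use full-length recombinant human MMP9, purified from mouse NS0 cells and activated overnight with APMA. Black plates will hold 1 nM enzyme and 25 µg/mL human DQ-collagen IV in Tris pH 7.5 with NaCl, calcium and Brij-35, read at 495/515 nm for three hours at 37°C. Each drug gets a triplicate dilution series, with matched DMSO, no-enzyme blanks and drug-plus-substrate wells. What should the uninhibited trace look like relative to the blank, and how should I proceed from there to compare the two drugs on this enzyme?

DQ-collagen IV is labelled heavily enough to quench its own fluorescein, so cleavage should make the uninhibited trace rise above a comparatively flat blank. That depends on the enzyme being active and the substrate being accessible to it.

The strongest case for a flat trace is that MMP9 cuts native collagen IV much less readily than gelatin. However, extracted, heavily labelled collagen at 37°C offers loosened regions that MMP9 can attack, and three hours allows signal to accumulate. This argues for a modest slope and against treating the result as digestion of intact basement membrane, but it does not undermine a comparison on the same substrate. A mammalian host could also contribute TIMP or other proteases, but nothing here suggests substantial contamination of the purified enzyme, and a little TIMP would lower the active concentration equally for both drugs. APMA activation, calcium and Brij-35 are all appropriate, and human enzyme suits the question you have posed.

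Your blanks cover spontaneous substrate changes, the drug-plus-substrate wells cover optical interference, and DMSO is matched. Batimastat is poorly soluble, but that should not matter at the nanomolar concentrations needed. As I recall, both drugs inhibit MMP9 at a few nanomolar, so 1 nM enzyme will bind some of the added drug. It sets an IC50 floor of at most about 0.5 nM, which would obscure a difference only if both values came out close to it.

I see no risk that warrants changing the design, so go ahead as planned. Subtract the matching blanks, take slopes over the same linear interval, normalise to the DMSO control, and fit each dilution series for its IC50 and confidence interval. Expect both drugs to flatten the trace progressively, quite possibly with potencies too similar to separate.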